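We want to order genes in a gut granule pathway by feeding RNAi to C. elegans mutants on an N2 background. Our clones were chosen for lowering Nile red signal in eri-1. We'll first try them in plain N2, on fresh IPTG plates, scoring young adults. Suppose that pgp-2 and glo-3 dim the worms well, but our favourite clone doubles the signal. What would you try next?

Most people would suspect poor induction, but good dimming by pgp-2 and glo-3 would show that the plates work.

Look instead at the step from an assisted perturbation to an unassisted one. Taking away the assistance changes how much function is lost and where, and what remains can push an outcome the opposite way. Your gene might act differently in neurons, which N2 largely shields from feeding RNAi, or when only partly depleted. Both ideas are conjectures, but carrying the eri-1 sign into your N2 mutants could put an activating arrow where an inhibitory one belongs.

Keep the clone. Although hits commonly just weaken outside an enhanced strain, a minority can turn around sharply, so this needn't be noise. Confirm the disagreement with both strains on the same day and at the same stage, each against its own empty vector. Then titrate the clone with empty-vector bacteria in eri-1. If depth explains it, weaker mixtures should raise the signal. If they don't, move to gut-restricted and neuronal RNAi, and check a mutant allele before drawing the arrow.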